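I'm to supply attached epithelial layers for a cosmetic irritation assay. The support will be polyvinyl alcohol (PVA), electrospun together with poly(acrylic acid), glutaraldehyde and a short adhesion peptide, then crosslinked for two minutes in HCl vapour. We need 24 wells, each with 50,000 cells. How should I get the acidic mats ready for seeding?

Most people would fear that PVA dissolves in water, but the crosslinking takes care of that. I'm more concerned about cleaning a carrier with an unfastened load, since handling that the carrier tolerates can still empty it. Concentrated baculovirus, a laboratory delivery vehicle, still delivers genes after filtration but can lose much of its free protein cargo, probably through shearing of its envelope.

My fibres would likewise outlast a water wash while their peptide drained away. Cells would clump or detach as on plain PVA, and I might score that as irritation.

The fix is an empirical one, with no known mechanism: the peptide stays if strong base precedes all washing. I'll take the mats from dry vacuum storage straight into 1 M NaOH for 12 hours at room temperature. Then I'll wash with medium until it holds its normal pH, give 12 hours of ultraviolet light, and soak in medium for six hours at 37 °C before seeding.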